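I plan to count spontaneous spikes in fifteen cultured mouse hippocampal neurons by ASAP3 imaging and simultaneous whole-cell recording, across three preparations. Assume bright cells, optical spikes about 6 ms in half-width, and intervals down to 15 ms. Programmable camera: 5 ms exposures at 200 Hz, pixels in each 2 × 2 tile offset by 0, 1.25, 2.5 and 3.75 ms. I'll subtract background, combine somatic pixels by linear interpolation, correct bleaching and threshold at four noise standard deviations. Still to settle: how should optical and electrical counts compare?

Optical and electrical counts should agree closely, essentially one for one in bright cells, including spikes 15 ms apart.

Could a 5 ms exposure lose or merge spikes only 6 ms wide? Each pixel integrates continuously, so no spike falls in a gap. A spike straddling two exposures looks smaller in that pixel, but the four offsets start an exposure every 1.25 ms, and one group is always nearly centred on the peak. The combined amplitude therefore depends little on spike timing, and aliasing largely cancels across the groups.

Exposure and linear interpolation do smooth the waveform. As a rough estimate, a 6 ms spike broadens to 8 or 9 ms and keeps about 70% of its height. That would lose events only if they were already near threshold, which is unlikely when averaging across a bright soma. Merging would require intervals approaching the broadened width. At 15 ms, two peaks remain with a clear dip between them.

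A threshold of four standard deviations should admit only occasional noise events, roughly one a minute or fewer if the noise is approximately Gaussian.

For the comparison, match each optical peak to an electrical spike within a few milliseconds, and report matches, misses and extras for each cell. Plotted against each other, the counts from the fifteen neurons should lie close to the identity line in all three preparations.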